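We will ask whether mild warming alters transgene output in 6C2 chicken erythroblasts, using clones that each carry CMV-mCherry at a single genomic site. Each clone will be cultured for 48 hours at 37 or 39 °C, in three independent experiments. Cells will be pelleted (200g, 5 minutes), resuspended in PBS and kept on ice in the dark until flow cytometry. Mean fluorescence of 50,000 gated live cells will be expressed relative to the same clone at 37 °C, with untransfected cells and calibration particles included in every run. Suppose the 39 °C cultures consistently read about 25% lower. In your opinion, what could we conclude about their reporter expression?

The cytometer responds to the number of mature, fluorescent mCherry molecules in each cell and to how brightly each one emits. So could cells with identical amounts of protein read 25% apart? Fluorescence does fall with temperature, but that effect is small over two degrees and reverses on cooling. Both sets of cells sit in PBS on ice and are measured under the same conditions, so it will have gone before acquisition.

A lasting difference would require a smaller fraction of the protein to fold and mature at 39 °C. To explain your result, about a quarter of the normally fluorescent protein would have to stay dark. That is unlikely for such a small shift, since mCherry matures efficiently at 37 °C, and quickly relative to a 48-hour culture. It is also fairly insensitive to physiological pH changes, while your live gate and untransfected cells cover dying cells and autofluorescence. If reporter abundance were unchanged, I would expect ratios close to one.

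Growth matters more for interpretation. Chicken cells tolerate 39 °C well and may divide faster or change size. Because mCherry is stable, its level largely reflects synthesis balanced against dilution by division. At unchanged synthesis, growth would need to be roughly a third faster to explain the whole drop. That is a lot for two degrees, although a partial contribution is plausible, and cell counts and forward scatter will help you gauge it. Even then, the cells would really contain less reporter.

I would conclude that 48 hours at 39 °C lowers reporter expression, measured as mCherry protein per cell, by about 25% in these clones. If clones with different insertion sites agree, the response is not peculiar to one locus. Attributing it specifically to reduced CMV transcription would take RNA measurements, ideally of nascent transcripts.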